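# Testing single-chain TCRs for mispairing

In TCR-negative cells, a lone α chain can bring a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) with mouse Cβ to the surface without its intended Cα partner. Testing only this pair can condemn a usable construct. Full-length human β can outcompete the scTCR for human α, cutting surface staining about fivefold. Yet a construct whose hybrids lose multimer binding under competition can still form functional hybrids in primary T cells overexpressing its parental α.

An assay without competitors shows whether chains can pair, not how often they will in the host.

## Procedure

1. Silence the scTCR with a CDR3α point mutation. Verify that, with Cα, it reaches the surface but binds no multimer. Binding restored by the parental α then indicates Vα replacement, whereas an unsilenced scTCR may borrow that chain's Cα. This surrogate cannot detect new specificities.
2. Express the silenced scTCR alone, with Cα, with parental α, and with parental α plus a human β from another Vβ family. Include unsilenced scTCR plus Cα, with and without an unrelated α, to see how much intended binding survives. For Jurkat-76, electroporate 5 μg RNA per 5 × 10^6 cells and read after 12 hours.
3. Stain for the scTCR's Vβ and cognate multimer. If the parental α gives no rescue, test others by Vβ staining, since they vary widely.
4. Confirm in primary T cells with silenced scTCR plus parental α, substituting Cα for background. Measure multimer binding and function against pulsed peptide (10^−6 M for proliferation) and processed antigen. Peptide can expose hybrids that barely respond to processed antigen.
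5. If mispairing persists, add a disulfide between Vα and the linker's C-terminal end, then retest. With a 19-residue linker, join Vα G49C (IMGT numbering) to a linker cysteine at 16, 17 or 18 (human gp100 receptor), or Q51C to G16C (mouse p53 receptor). This reduces Vα replacement, sometimes to background staining, while preserving avidity and killing. Some peptide-driven hybrid activity and presumed Cα borrowing remain.

## Limits and decision

Endogenous β probably competes similarly in primary human T cells, but mouse α can mispair heavily with a mouse scTCR there. Human β may win because human Cα prefers human Cβ, or because β lacks a tethered Vα. Do not assume protection when scTCR and α constant domains are species-matched. With other designs, run contested and uncontested conditions.

The uncontested assay suits asking whether chains can pair, screening stabilizing changes, and modelling hosts with α but no β.

Otherwise, keep a construct whose restored multimer binding disappears with β, but advance it only after primary T-cell testing. If mispairing persists, try the disulfide before dropping the construct.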